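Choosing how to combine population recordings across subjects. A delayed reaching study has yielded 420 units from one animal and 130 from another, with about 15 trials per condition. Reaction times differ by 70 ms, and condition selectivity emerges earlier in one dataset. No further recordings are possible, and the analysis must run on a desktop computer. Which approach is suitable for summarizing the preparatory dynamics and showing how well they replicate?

Analyze each animal separately with the same PCA pipeline and present the smaller dataset as the replication. Pooling would let the 420 units dominate and blur the timing difference.

Smooth with a 20 to 30 ms Gaussian, average by condition, soft-normalize (range plus 5 spikes/s), subtract the cross-condition mean and keep about 6 to 10 components. Align to target and movement onset separately, and report the selectivity latencies without warping them away.

Compare trajectories by Procrustes alignment, scored on held-out conditions, with shuffled labels as the floor and split-half reliability as the ceiling. Repeatedly subsample the larger set to 130 units, since more neurons alone can make selectivity detectable earlier. If the gap remains, try decoding condition from any stored hand traces before the go cue, per animal, since movements too small to abort a trial can mimic early preparation.

Demixed PCA is better if you need to separate several task factors. Either runs easily on a desktop.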